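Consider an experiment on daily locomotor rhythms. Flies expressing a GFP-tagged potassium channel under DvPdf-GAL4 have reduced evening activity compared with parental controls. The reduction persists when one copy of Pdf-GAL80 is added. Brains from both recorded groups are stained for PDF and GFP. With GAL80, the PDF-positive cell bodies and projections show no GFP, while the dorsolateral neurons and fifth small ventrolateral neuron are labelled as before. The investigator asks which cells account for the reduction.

Subtracting cells from a driver's pattern goes wrong when repression is assumed from a promoter's reported activity or from staining for its native protein. GAL80 must bind GAL4, and a strongly driven cell can keep expressing if it makes too little. One copy of Cry-GAL80, for instance, leaves DvPdf-GAL4 active in the small PDF neurons even though they contain CRY.

Here that concern does not apply. The tag is on the channel itself, the brains come from the flies whose behaviour was recorded, and the independently identified PDF neurons lack signal in both their cell bodies and their fibres. This also agrees with the known ability of Pdf-GAL80 to block this driver.

The ordinary subtraction is therefore correct. Remove the PDF neurons from the list of manipulated cells, and compare evening activity with the parental controls as usual. Because the reduction persists, channel expression in the driver's PDF-negative cells is sufficient to produce it. Among the clock neurons, these are the labelled dorsolateral neurons and the fifth small ventrolateral neuron. No additional GAL80 copy is needed.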